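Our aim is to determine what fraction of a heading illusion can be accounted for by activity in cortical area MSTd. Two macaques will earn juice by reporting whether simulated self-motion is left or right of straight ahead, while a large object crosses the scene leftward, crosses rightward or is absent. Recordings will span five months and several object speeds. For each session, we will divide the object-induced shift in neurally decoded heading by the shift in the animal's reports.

We will reward choices relative to each animal's currently estimated perceptual shift, from its first exposure to the object. Rewarding true heading would train compensation, shrinking our denominator and inflating the fraction attributed to MSTd. Random, guaranteed or withheld juice on ambiguous headings also fails, since errors on other headings remain mostly one-sided.

1. Before training, we will confirm that the software recovers known shifts from simulated reward learners, even with priors two standard deviations off. Estimates should settle within a session.
2. Animals will reach stable, unbiased performance without the object, and those trials will stay interleaved.
3. We will fit all contexts together as Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Heading is x, Φ is the cumulative normal, λ covers lapses, S_c is sensory noise, and D is shared decision bias. The perceptual shift P_c is zero without the object and may differ in magnitude between directions.
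4. Priors will be Gaussian for P_c, drawn from earlier sessions or initially other subjects, zero-centered Gaussian for D, and gamma for S_c.
5. Boundaries will start at the prior means and update every trial once all conditions have appeared. "Right" earns juice above the posterior mean of P_c, and "left" below. Excluding D keeps side habits costly. Headings will be centered on each boundary where possible.
6. Between sessions, we will refit priors hierarchically against object speed, with predictive widths that include daily variation. Narrow priors would bias estimates, and broad ones add noise.
7. We will regress each session's final estimate, minus a time-independent model's prediction, on session number. Drift toward zero shift will flag possible compensation before we use P_c as the denominator.

The ratio assumes unbiased perception without the object, a common decision bias, and estimation that outpaces criterion learning. Previously learned compensation would be read as perception. The approach has limited validation, and stable estimates alone will not establish accuracy.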